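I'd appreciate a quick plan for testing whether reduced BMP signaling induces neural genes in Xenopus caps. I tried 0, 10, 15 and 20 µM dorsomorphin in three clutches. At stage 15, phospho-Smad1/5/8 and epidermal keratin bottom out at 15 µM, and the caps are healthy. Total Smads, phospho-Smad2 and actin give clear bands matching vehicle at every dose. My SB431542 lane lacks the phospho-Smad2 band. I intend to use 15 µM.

Go ahead with 15 µM. A plateau misleads when the inhibitor also reduces Activin/Nodal signaling, as truncated type II BMP receptor can at doses giving incomplete BMP blockade. The combined loss favors retina, so Smad2 suppression limits the dose, sometimes leaving no usable range. Your phospho-Smad2 is measurable, responds to SB431542 and is unchanged by dorsomorphin, so you have no reason to go lower.

1. Divide sibling caps between 15 µM dorsomorphin and matched vehicle, keeping the pilot's timing.
2. Collect three clutches at stage 15 and measure sox2, ncam and epidermal keratin against a stable reference gene.
3. Compare treatments within each clutch, and interpret the changes as responses to BMP inhibition.
4. Show both phospho-Smads in the figure. Selectivity is inconsistent between laboratories, so recheck it if your conditions change.

A later move into human retinal differentiation would need its own comparison with and without Activin/Nodal inhibition. Keeping both pathways blocked can lower eye-field transcripts in adherent embryonic stem cells.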